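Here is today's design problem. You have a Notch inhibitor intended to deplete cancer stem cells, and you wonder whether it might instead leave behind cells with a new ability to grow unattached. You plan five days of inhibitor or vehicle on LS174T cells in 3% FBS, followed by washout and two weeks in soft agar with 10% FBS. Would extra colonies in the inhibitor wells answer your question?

They wouldn't, because your vehicle cells may be underperforming. LS174T grows in agar when it comes from 10% FBS, but poorly after roughly five days in 3%, and serum-rich agar doesn't prevent that. This hasn't been rigorously tested, so check it yourself by running vehicle controls from both serum levels, with identical harvests and equal viable cell numbers. If they match, your design stands. If the 3% control trails, keep both and also give the inhibitor in 10% FBS. Say that it raises growth above normal only when that arm beats the 10% vehicle control.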